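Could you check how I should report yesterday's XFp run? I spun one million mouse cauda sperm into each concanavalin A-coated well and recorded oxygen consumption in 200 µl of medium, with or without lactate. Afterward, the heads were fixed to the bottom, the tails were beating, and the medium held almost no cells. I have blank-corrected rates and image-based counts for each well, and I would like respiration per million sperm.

Divide each well's rate by its total sperm count in millions, then compare the two media.

That calculation would fail if the sperm were swimming throughout the medium. The XFp reads a temporary 2 µl chamber at the bottom of the well, which holds only 1% of an even 200 µl suspension, so you would divide by the sperm in that volume. Yours were still bound to the concanavalin A after the run, which places them on the chamber floor during the readings. The whole attached population is the right denominator, with no volume correction.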